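**Co-precipitation with scarce kinases**

A hasty reader of reward-search scores would say that hiding a demonstration makes everyone slightly forgetful. In fact, much of the decline comes from a minority who repeat every demonstrated choice, even the failures. Their reasons are unknown, but they remember all the locations. Classifying people individually reveals them.

The general difficulty is that an average spreads a large change in a few members across all the others, making it seem slight and universal.

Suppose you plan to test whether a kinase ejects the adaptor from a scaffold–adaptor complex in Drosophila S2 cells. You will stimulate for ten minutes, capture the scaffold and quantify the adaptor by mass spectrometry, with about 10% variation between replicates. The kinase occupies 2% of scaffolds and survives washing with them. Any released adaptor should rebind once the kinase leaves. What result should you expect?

Expect no detectable difference, whether or not ejection occurs. Each complex is a participant, the kinase-bound ones are the potential copiers, and the scaffold eluate is the class average. Losing the adaptor from half the bound complexes would lower the signal by 1%, well inside your scatter. You might abandon a correct hypothesis.

People can be classified after testing, but digested proteins retain no record of their partners. You must select the minority at the bench, by pulling down the kinase and measuring its subunit ratio.

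1. Capture total kinase from resting and stimulated cells, starting with milligrams of lysate.
2. Confirm that both subunits exceed an IgG control in resting cells.
3. Quantify kinase, scaffold and adaptor in each eluate.
4. Compare ratios. Ejection should lower adaptor/scaffold while leaving scaffold/kinase steady.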